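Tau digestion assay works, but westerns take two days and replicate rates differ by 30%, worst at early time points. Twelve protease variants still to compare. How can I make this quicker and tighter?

Switch to fluorescent tau and scan the gels directly, which gives same-day results without transfer or antibody variation. Label the native cysteines with Cy5 maleimide, desalt, and confirm that it digests like unlabelled tau. If you can use about 1 µg per lane, Coomassie also works.

The early scatter probably comes from measuring small losses from a strong band, so divide intact tau by total lane signal and fit the whole decay, spanning about three half-lives. If scatter persists, suspect mixing or slow quenching. Prewarm everything, start with a multichannel pipette, and sample into acid or hot SDS with inhibitor. Dilute the enzyme so that your first point falls after at least a minute.

Run variants in triplicate from one tau batch, with wild type each day as the reference.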